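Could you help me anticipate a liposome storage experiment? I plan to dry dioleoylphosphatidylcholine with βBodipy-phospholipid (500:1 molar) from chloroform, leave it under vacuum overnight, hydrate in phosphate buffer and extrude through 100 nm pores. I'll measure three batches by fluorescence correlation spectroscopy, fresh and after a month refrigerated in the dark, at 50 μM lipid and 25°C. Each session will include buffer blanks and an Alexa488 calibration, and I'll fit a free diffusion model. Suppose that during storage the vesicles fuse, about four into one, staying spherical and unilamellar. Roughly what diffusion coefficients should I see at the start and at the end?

Let's start with size. Extrusion through 100 nm pores usually gives radii of roughly 55 to 60 nm, for which Stokes-Einstein at 25°C gives 4.1 to 4.5 μm²/s. Fusion conserves membrane area, so four vesicles make one sphere with twice the radius and half the diffusion coefficient.

Now suppose we get the wrong answer despite clean blanks and a good calibration. Neither control would see label leaving the membrane, for example as a fluorescent fatty acid released by hydrolysis. Could that fast species hide the fusion? We have roughly 100,000 lipids and 200 dyes per fresh vesicle, and each species contributes to the correlation as its number times its brightness squared. Even if a tenth of the dye escaped, which is generous for cold storage near neutral pH, it would supply under 0.1% of the amplitude. We can set that aside.

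Could we run short of vesicles? At 50 μM lipid we have about 0.5 nM vesicles, or roughly 0.1 per focal volume, falling fourfold after fusion. That is sparse, but these are bright objects, and a few minutes should still capture hundreds of transits.

The other thing Alexa488 cannot show us is that a vesicle has appreciable size compared with the focus, which lengthens its apparent transit. For a labelled shell, we add roughly four thirds of its radius squared to the beam waist squared. Assuming a 250 nm waist, diffusion times lengthen by about 7% initially and 25 to 30% after fusion. That modestly exaggerates the slowing, and we should correct for it before calculating how many vesicles fused.

So we should expect roughly 4 μm²/s at the start and 2 μm²/s after the month, corresponding to diameters of about 120 and 240 nm. Uncorrected fits may read a little lower, around 3.8 and 1.6 μm²/s.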